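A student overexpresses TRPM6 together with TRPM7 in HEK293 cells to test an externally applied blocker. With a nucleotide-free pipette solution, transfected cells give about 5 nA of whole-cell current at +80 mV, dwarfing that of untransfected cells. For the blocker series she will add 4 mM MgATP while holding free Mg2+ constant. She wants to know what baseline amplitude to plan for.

These channels are overexpressed, which decides the forecast.

**1. When should she budget for a large loss to MgATP?**
She should when recording native currents. In mouse trophoblast stem cells, TRPM6 protects only partly, and 5 mM is predicted to leave about 30%.

**2. Does that correction belong here?**
It does not. Overexpressed heteromers are reported to be insensitive to MgATP, and endogenous channels contribute little to her signal.

**3. What should she plan for?**
With free Mg2+ matched, she can plan on roughly 5 nA and check her first baselines as usual.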